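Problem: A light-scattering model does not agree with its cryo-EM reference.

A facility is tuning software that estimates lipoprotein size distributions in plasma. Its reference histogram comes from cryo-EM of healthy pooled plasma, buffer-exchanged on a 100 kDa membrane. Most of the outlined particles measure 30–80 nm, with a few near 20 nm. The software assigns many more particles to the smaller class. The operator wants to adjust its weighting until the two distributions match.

Likely cause: The reference underrepresents LDL. Buffer exchange leaves antibodies, fibrinogen and residual albumin in the sample. Every micrograph projects the full ice thickness, so these proteins form a mottled layer in which LDL is lost and VLDL survives. Tuning to that histogram would build the bias into the software.

Remedy: Suspend the adjustment and replace the reference.

1. Mark the present 18–25 nm entries as unconfirmed LDL.
2. Obtain independent LDL sizes by NMR, or try isolating LDL by density ultracentrifugation before imaging.
3. Use a 35 nm size exclusion column only to improve the VLDL and vesicle images. It removes LDL as well as background, so it cannot provide a whole-plasma reference.
4. Do not derive class weights from grid counts, which adhesion to carbon can distort.

Check: Image purified LDL at one concentration in both buffer and the exchanged plasma. Poorer visibility in plasma supports masking, whose extent has not been quantified. Longer spinning is unlikely to cure it. Grainy grids with identifiable VLDL and sporadic small vesicles are normal for this preparation.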